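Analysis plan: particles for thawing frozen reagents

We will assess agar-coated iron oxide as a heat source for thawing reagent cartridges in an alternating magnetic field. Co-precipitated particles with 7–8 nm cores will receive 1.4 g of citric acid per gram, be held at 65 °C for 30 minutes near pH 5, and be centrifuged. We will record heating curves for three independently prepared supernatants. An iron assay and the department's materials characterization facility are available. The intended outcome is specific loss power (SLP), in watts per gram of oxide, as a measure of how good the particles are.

Normalize each fluid's heating power to the mass of magnetic oxide it contains. After this warm citric acid treatment and centrifugation, often about half of the iron is outside magnetic particles and produces negligible heat. An assay counts that iron anyway, which can halve the apparent SLP.

1. Obtain heating power from the initial temperature slope and the sample's heat capacity, subtracting a water blank. Record the heated volume, field amplitude and frequency.
2. Freeze a known volume of each final supernatant at 250 K, and measure its magnetic moment in fields up to 5.5 T.
3. Subtract the diamagnetic signal of water. Extrapolate the linear high-field region to zero field to obtain the spontaneous moment, m₀, which excludes paramagnetic iron.
4. Calculate the magnetic oxide concentration as c = m₀/(σ × aliquot volume), taking the core magnetization σ as 50 A·m²/kg. With moment in A·m² and volume in m³, c is in kg/m³, which equals g/L.
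5. Calculate SLP = heating power/(c × heated volume), using litres to obtain W/g.
6. Compare magnetic iron, about 0.7c, with assayed total iron in the same fluid. If it falls short even at the lowest plausible σ, the choice of mass matters.

Is this certain to give the true SLP? We can rely on the intercept to leave out the paramagnetic contribution, and on the total-iron SLP to be a lower bound. The absolute result is less secure, because 50 A·m²/kg is a working value for cores of this size and SLP is proportional to it. Step 6 tells us whether the shortfall survives that uncertainty.

The primary outcome will therefore be SLP per gram of magnetic oxide, with σ stated beside it. Any fluid that cannot be run on a magnetometer will be reported with its total-iron SLP, identified as a minimum.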